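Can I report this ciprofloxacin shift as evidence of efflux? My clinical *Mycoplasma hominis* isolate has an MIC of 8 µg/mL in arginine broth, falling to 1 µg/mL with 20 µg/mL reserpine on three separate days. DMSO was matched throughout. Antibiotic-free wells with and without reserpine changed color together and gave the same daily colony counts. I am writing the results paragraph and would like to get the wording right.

An MIC falls like this when reserpine blocks drug export, or when it slows growth and delays the color change. The second explanation matters in *M. hyopneumoniae*, where 20 µg/mL is itself inhibitory and 5 µg/mL is the better starting dose. Your antibiotic-free wells, however, show that this isolate grows normally at 20 µg/mL, so the usual reading holds. Divide the MIC without reserpine by the MIC with it: 8/1 is eightfold, above the conventional fourfold threshold. Report a reproducible reduction consistent with efflux, without naming a pump.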